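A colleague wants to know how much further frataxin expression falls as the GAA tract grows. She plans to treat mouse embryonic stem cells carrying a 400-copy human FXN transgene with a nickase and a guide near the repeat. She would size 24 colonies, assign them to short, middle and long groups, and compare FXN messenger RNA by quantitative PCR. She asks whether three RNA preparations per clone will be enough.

RNA replication matters less here than whether she will have any long clones to compare. Nicking does not detectably expand this tract in mouse embryonic stem cells, so her groups would probably have almost the same length. A flat expression curve would then say nothing about longer repeats.

She should make the panel with wild-type Cas9, placing one cut 13 bp downstream. Most clones retain their starting length, but a few percent acquire approximately 100–240 extra copies. Even so, 24 colonies would supply only about one.

Because other labs' findings are mixed, she should establish her own rate with about 96 clones each from cut, mock and same-guide nickase cultures. She should go to about 300 cut clones before giving up on that guide. Candidates need PCR sizing against the parent and long-read confirmation. Their flanks need sequencing too, since cutting may leave indels that could confound expression.

I recommend collecting several verified longer clones first, then measuring their RNA against unchanged clones from the same cut population, using three preparations each.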